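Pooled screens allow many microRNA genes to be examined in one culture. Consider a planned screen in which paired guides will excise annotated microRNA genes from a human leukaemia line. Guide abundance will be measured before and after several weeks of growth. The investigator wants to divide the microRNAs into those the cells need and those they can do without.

Guide counts report the effect of targeting a locus. Calling a microRNA dispensable also requires evidence that the RNA was lost. The distinction matters for miR-1275 and miR-4466, whose sequences occur both on chromosome 6 and in transcribed ribosomal repeats poorly represented in older assemblies. A contribution from the repeats to the mature pool remains hypothetical, and excising the annotated miR-1275 gene leaves MCF-7 cells without its RT-qPCR signal. Evidence differs from one laboratory to another, so validation belongs in the screened line.

Search every mature sequence against a complete assembly such as hs1, and flag additional matches as candidate sources. Before interpreting a flagged entry, isolate two or more clones with sequence-confirmed loss of all annotated copies. Compare their mature RNA with that of parental cells by RT-qPCR, including a spike-in and a target-free blank that the parental signal clearly exceeds.

Substantial residual signal leaves the entry unresolved and calls for small RNA sequencing, with reads retained down to 16 nucleotides, and tests of the other loci. When the signal is reduced to the blank, classify the microRNA by the growth of those clones.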